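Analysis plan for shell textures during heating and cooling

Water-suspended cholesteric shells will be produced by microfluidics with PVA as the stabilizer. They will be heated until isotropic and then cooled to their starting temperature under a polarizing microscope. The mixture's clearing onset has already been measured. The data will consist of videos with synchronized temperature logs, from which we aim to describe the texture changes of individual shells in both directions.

Because the program crosses clearing, both aqueous phases will contain 5 wt% PVA that is at least 98% hydrolyzed. The usual 80–89% grades can carry shells through heating yet let them rupture within seconds as order returns. We will therefore score survival after cooling, dividing the final intact count by the initial count. High hydrolysis largely or entirely suppresses the anchoring change near clearing, so few or no focal conic domains are expected on heating. Since support is qualitative and from one mixture family, a small filmed run will precede production.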